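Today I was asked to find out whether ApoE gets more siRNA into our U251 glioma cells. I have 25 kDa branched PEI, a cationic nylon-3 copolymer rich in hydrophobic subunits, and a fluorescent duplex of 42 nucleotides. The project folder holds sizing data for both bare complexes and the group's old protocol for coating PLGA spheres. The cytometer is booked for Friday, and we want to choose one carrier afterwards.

That PLGA protocol starts with polysorbate 80, which I must drop. My particles are electrostatic complexes, and the surfactant can wipe out their uptake even as it increases ApoE binding. Sizing and zeta potential would give me no warning.

For one well at N/P 7, I need 50 pmol × 42 nucleotides × 7 × 43 g/mol, which is 632,100 pg, or 0.63 µg of PEI. The copolymer needs its own ratio and mass per protonatable unit. I'll pipette each polymer into siRNA in 10 mM HEPES, pH 7.2. After 30 minutes, ApoE goes straight in at 12.5 µg/mL for an hour on the bench. That level will need titrating.

The cells get 24 serum-free hours in 24-well plates, with free siRNA and equal volumes of bare complexes as controls. Trypan blue quenching matters, since the sticky copolymer could otherwise win on surface signal.

I expect a slight gain for PEI and a clearer one for the copolymer. That expectation has narrow support, so I'll check knockdown before choosing.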